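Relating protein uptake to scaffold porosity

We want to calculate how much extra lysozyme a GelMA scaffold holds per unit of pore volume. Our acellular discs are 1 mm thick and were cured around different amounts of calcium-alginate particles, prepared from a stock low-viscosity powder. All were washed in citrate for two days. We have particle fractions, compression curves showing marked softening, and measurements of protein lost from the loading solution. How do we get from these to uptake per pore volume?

Remake the discs with alginate shortened to about 16 kDa, and verify its removal before fitting anything. The reason follows from what uptake measures.

1. Total uptake equals protein in the GelMA, plus protein in pore fluid, plus protein bound to leftover alginate. Negatively charged alginate binds positively charged lysozyme.
2. Both of the last two terms can grow with particle fraction, so a slope cannot separate them.
3. The last term vanishes only if alginate leaves. Citrate merely undoes crosslinks, which softens a disc even when polymer remains.
4. Escape time scales as L²/D, where L is half the thickness and D is diffusivity through GelMA. Stock chains can be 170 kDa and persist beyond two days, probably because the network makes D very small.

Therefore, raise D by stirring 20 mg/mL alginate, covered, for three days at 80 °C. Dialyze at a 3.5 kDa cutoff, freeze-dry and prepare new particles. Give the discs 48 hours in 55 mM citrate in PBS at 37 °C, then rinse.

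Laboratories disagree on how well this works, so compare disc centers before and after washing using fluorescein-labeled alginate, with undegraded controls. Once they clear, regress uptake on measured pore volume.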